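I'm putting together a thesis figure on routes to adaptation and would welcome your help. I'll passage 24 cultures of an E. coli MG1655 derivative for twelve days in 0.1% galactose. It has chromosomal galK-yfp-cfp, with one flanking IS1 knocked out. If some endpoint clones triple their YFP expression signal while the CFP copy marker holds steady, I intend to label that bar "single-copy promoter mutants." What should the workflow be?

Add galK qPCR and promoter sequencing. In your system, galK gains copies in some clones without CFP rising, even with that IS1 gone, so your bar risks including amplifications.

Extract DNA from each candidate and an ancestral-looking sibling grown overnight in the evolution medium. Assay galK and a distant reference gene in triplicate, get primer efficiencies from a genomic dilution series, and calculate Pfaffl ratios against the single-copy ancestor. Plot clones with raised dosage as amplified, and reserve your promoter bar for those with one copy and a sequenced promoter mutation.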